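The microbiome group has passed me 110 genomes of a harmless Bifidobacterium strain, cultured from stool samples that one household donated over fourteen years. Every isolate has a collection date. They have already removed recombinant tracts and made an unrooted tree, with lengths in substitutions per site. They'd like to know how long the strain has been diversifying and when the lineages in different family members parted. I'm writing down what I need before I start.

These genomes arose by descent, with each substitution occurring once on a branch and passing to everything below it. Close relatives therefore repeat much of the same information. Root-to-tip regression treats them as independent, so it can favour a wrong root, leaving durations that don't match the substitution counts.

That makes rooting my main decision. With TreeTime or rtt plus node.dating, I'd expect failed diagnostics in very roughly three datasets out of ten, even under a strict clock, and knowing the rate wouldn't help. Joint estimation should bring that to a few percent. Those figures reflect simple simulations and don't measure date errors, so I need checks on this tree.

1. I'll plot distance against date to look for temporal signal, without taking R² as support for the root or clock.

2. I'll multiply lengths by the number of sites and fit root and dates together with `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater with root search would also work. If the group needs TreeTime, I can fix this root there, though that workaround is untested.

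3. In DiagnoDating, I'll simulate substitutions on the dated tree. I'll compare simulated and observed branch length mean, variance and maximum, plus the internal branches' share of total length, correcting for false discovery rate.

4. I'll take residuals from posterior trees, since point estimates make them underdispersed. If I only have a point estimate, I'll multiply its durations by the rate and run BactDating briefly under a continuous strict clock, with clock and coalescent rates fixed.

5. For a branch with l substitutions, I'll draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. I'll test qnorm(u) against N(0,1) by Anderson-Darling and report the median p-value across trees.

6. If any regression-rooted version fails, I'll first compare its root with the joint fit's. If the joint fit fails too, I'll examine extreme branches and consider rate variation, missed recombination, weak signal or structure between hosts. Passing still won't prove the dates.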